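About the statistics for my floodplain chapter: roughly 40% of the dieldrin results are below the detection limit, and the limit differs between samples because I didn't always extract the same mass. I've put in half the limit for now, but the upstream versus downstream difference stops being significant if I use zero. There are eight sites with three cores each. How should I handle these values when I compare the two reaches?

Treat the nondetects as left-censored, each at its own detection limit, and fit a censored lognormal regression with reach as a fixed effect and site as a random effect. This uses what you know, that each value lies below its limit, without inventing a number. Neither substitution is reliable at 40% censoring, and half the limit can create a difference if you extracted less mass in one reach.

The site term matters just as much. Cores from one site are not independent, so your replication is eight sites rather than 24 cores. If your current test treats the cores as independent, its p-value is probably too small.

Make one column holding the measured concentration or that sample's limit, on the same dry weight basis, and another marking it "left" or "none". In R, brms will fit conc | cens(flag) ~ reach + (1 | site) with the lognormal family. Use weakly informative priors and check sensitivity to them, since eight sites say little about between-site variance. Exponentiating the reach coefficient gives the ratio of geometric means, which you should report with its 95% interval. For a frequentist version, use survreg with left censoring and get the p-value by permuting reach labels among whole sites. With four sites per reach, there are only 70 allocations, so the smallest two-sided p-value is about 0.03.

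As a check with fewer assumptions, calculate Peto-Peto rank scores, average them by site and permute those. If one reach is almost entirely nondetects, the ratio will be poorly determined, so compare the proportions exceeding a common threshold, set at the highest limit, again by site. It is also worth retrieving any instrument readings below the limit, as they may carry useful information.

In the chapter, plot every core by site with nondetects marked at their limits, and give detection frequencies for each reach. Settle on the main analysis before running it. If the interval includes one, report that the difference is unresolved and say how large it could plausibly be.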